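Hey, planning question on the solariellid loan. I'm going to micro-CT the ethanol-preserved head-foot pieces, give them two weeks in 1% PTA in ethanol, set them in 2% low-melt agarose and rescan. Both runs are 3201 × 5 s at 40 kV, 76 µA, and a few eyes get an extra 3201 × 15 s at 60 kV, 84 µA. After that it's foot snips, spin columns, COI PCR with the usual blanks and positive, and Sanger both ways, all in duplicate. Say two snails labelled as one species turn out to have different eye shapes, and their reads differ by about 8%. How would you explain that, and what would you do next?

Let's start with what differs between our two snails besides ancestry. Both get about nine hours of X-rays and two weeks in acidic PTA, but one might reach 22 hours of scanning, and their preservation histories may differ. So we can't assume damage cancels.

Could it give us 8%? Across a roughly 650-base barcode, we'd need about 50 changes. Radiation and acid mainly break DNA or leave scattered lesions, while residual PTA might inhibit PCR. Those would give us weak or failed reactions. Sanger reads a consensus, so they won't produce the same 50 clean substitutions in duplicate. With abundant mitochondrial copies in ethanol-preserved tissue, we can expect usable sequence.

Could we be comparing different things, say true COI against a nuclear copy or a contaminant in the tissue? Blanks and duplicates wouldn't exclude that, but it becomes unlikely if both traces are clean, match solariellids and translate without stops or frameshifts, with differences mostly at third codon positions.

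Then there are the eyes. Unequal retraction or shrinkage could alter an outline, so we compare left with right, and pre-stain with post-stain where visible. Neither would explain the sequence gap.

So we most likely have two species under one label, either a misidentification or an unrecognised species, since 8% is well beyond typical variation within one. Next we place both sequences in a tree with reliably identified solariellids, recheck shells, radulae, localities and depths against the type material, and add a nuclear marker such as 28S or ITS. Further specimens will tell us whether eye shape tracks lineage.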